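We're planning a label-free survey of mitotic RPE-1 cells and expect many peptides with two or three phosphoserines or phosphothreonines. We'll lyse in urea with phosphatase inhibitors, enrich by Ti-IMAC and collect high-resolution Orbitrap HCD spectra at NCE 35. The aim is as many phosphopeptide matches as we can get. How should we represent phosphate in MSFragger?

Most people would worry about dephosphorylation during lysis, but your denaturant and inhibitors address that.

What I notice is a fragile modification meeting a harsh measurement. When a group usually falls off before fragments are recorded, listing all the places where it might have stayed gains little. The list probably does harm as well, by raising the score required for a given error rate, though this is an untested explanation.

Your multiply phosphorylated peptides have many such arrangements, and they seem to demand variable modifications. Yet once the phosphates leave, their total mass and the backbone fragments can identify the sequence. Keeping variable phosphate alongside offsets would cost you matches.

Use labile offsets alone, which at NCE 35 give around 15% more label-free matches than that hybrid. With phosphate removed from the variable modifications, enter 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. Enable delta mass localization, set the fragment remainder to −18.01056 and keep neutral loss removal on. Report mass shifts as variable modifications and filter with Percolator to 1% FDR. Because the search can't place multiple sites, finish with PTMProphet in lability mode, leaving out its phosphoric acid neutral loss.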